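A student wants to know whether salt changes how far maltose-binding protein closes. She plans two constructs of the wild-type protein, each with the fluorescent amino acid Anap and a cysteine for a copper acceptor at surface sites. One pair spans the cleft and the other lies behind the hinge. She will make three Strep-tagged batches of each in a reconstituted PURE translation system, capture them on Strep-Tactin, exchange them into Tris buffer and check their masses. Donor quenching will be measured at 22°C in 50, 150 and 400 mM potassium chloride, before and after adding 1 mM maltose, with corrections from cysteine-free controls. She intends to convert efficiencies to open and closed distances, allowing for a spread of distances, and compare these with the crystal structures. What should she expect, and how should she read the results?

Maltose should bring the pair spanning the cleft closer together, increasing quenching, and move the pair behind the hinge apart, reducing it. Salt will probably change these distances only slightly, since closure is largely set by contacts with the sugar, although that expectation is what the experiment tests.

The comparison depends on the protein being empty before maltose is added. Wild-type protein binds with roughly micromolar affinity and can carry sugar from cells or from amylose purification, making the supposed open state partly closed. Here, reconstituted translation and Strep-Tactin capture avoid both sources, so there is little reason for a weakened-binding mutant or an unfolding step. At the other end, 1 mM maltose should remain saturating even if salt shifts the affinity severalfold.

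Salt or maltose could alter Anap fluorescence directly, and copper in solution could quench it, but the cysteine-free controls should account for most of this. Tris competes for loosely bound copper, though that should matter little with the usual tightly chelated, cysteine-linked acceptor. Buffer exchange removes the translation mixture's reducing agent, and the mass checks should reveal truncation or failed Anap incorporation. Incomplete acceptor labelling would lengthen the apparent distances in both constructs, so it would not readily mimic their opposing movements.

Absolute distances are less secure than changes. Probe linkers, the Förster distance and the assumed spread could each contribute to offsets of a few ångströms from the crystal structures. A mean efficiency also cannot distinguish less complete closure from a smaller fraction of closed molecules.

She should proceed as planned. A longer cleft distance with a shorter hinge-side distance in maltose, reproduced across batches, would indicate less closure on average at that salt concentration, and the reverse would indicate more. A shift in only one pair would suggest a local effect, while unchanged distances would mean that any salt effect is smaller than the assay can resolve.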